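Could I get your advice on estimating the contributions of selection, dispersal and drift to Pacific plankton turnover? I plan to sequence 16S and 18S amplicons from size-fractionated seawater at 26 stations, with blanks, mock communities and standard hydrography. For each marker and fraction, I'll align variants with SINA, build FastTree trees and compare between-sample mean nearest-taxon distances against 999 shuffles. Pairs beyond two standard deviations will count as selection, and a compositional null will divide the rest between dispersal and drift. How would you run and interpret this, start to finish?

A plankton cell experiences temperature, light and nutrients through its traits, so nearest-taxon distances reveal selection only if close relatives share preferences. This is usually reasonable over short phylogenetic distances, although selection between nearly identical ecotypes can be missed. During collection, the cell changes its physiology within minutes, but its rRNA genes persist, so prompt filtration and freezing should preserve composition. A protist may also carry thousands of gene copies, enough to dominate weighted distances, which makes a presence–absence comparison worthwhile.

The plan is workable. Denoise, use blanks and mocks to remove artefacts, exclude organelles and animals, and equalise depth. Build the trees, then confirm short-range phylogenetic signal with Mantel correlograms of hydrographic niche differences. Where signal is absent, do not assign processes. Calculate βNTI within each marker and fraction, comparing like depths against a consistently defined pool. Values above +2 indicate heterogeneous selection, and those below −2 indicate homogeneous selection. For the remaining pairs, Bray–Curtis Raup–Crick values above +0.95 suggest dispersal limitation, those below −0.95 suggest homogenising dispersal, and the rest are undominated, which includes drift and weak selection. Check that selection tracks hydrography and that dispersal limitation tracks separation after allowing for environment. Report the percentages as fractions of sample pairs consistent with each process, rather than fractions of turnover caused by it.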